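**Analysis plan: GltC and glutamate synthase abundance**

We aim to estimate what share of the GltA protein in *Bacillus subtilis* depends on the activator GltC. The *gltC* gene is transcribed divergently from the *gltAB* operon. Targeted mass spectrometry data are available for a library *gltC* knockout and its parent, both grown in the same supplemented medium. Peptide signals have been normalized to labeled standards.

**Strain eligibility.** Before comparing abundances, we will align the construction primers' homology arms to the parent genome, or sequence both cassette junctions if records are unavailable. We will check the replaced interval on both strands for currently annotated coding sequences, promoters, ribosome binding sites and regulator binding sites. This comes first because peptide signals cannot distinguish lost activation from physical damage to the operon.

**Decision rule.** If *gltAB* and its control region are intact, we will retain the strain. Otherwise, we will report the existing data as a combined disruption that cannot measure regulation. We will then construct a deletion internal to *gltC*, preserving the intergenic region, and verify its junctions.

**Estimation.** The eligible mutant will be measured alongside the parent, a *gltA* knockout, and an unrelated knockout carrying the same marker. After subtracting the *gltA* knockout's background signal, we will report dependence as one minus the ratio of mutant to parent.

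**Validation.** We will express *gltC* alone from a plasmid. If GltA does not recover, we will withhold the estimate and investigate.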